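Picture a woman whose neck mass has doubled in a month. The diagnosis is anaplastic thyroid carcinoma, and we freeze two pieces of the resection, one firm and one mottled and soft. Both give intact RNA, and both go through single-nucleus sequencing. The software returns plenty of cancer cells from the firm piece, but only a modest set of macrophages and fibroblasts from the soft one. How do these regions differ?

Call the soft region mostly stroma, and you may have missed most of its cancer. Ask what the software threw away. Pipelines commonly reject nuclei above 5% mitochondrial counts, since a nucleus contains no mitochondria. Yet this cancer often dies in patches while still in the patient, and those patches can produce mitochondria-rich profiles with perfectly usable RNA. You can lose over half a sample that way.

So go back. Keep your ambient correction, doublet removal and count floors. Divide mitochondrial UMIs by total UMIs, and allow up to about one half. Normalize, regress out that fraction and cluster. If a mitochondria-rich cluster appears, split it further and inspect lineage markers, proliferation and inferred copy number. That is the first place to seek missing cancer cells.

Now, did the patient's disease do this, or did we? Stain an adjacent section for cleaved caspase-3, which bypasses nuclear isolation altogether. Keep what the evidence supports, and discard low-complexity clusters you cannot identify. Support for that particular ceiling is slim, so compare your regions with those nuclei in and out.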